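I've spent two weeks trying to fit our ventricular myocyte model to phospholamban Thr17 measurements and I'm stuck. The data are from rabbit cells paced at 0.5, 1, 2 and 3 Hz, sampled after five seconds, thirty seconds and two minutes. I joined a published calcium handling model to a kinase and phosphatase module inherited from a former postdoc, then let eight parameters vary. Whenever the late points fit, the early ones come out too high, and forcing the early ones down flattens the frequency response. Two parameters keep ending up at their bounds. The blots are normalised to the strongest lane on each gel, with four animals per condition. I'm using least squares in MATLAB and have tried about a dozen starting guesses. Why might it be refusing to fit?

Most likely the inherited module responds too quickly, so the optimiser can only lower the early points by weakening the kinase, which also flattens the frequency response. Parameters at their bounds fit that picture, and more starting guesses are unlikely to help. Two simpler problems can mimic it, though, so clear those first.

One is normalisation. Dividing by the strongest lane gives each gel its own scale, and if time points were run on separate gels, it erases the time course. Fit the unnormalised intensities with one scale factor per gel, weighted by a smooth estimate of replicate error. If no conditions overlap between gels, rerun a few samples together to link them.

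The other is the starting state. Run the joined model to steady state under your actual pre-pacing conditions, because published initial values often describe a paced cell, whereas rested rabbit cells lose SR calcium and rebuild their transients over many beats. Check the units and calcium compartment at the join too, since phospholamban's kinase should see roughly cytosolic calcium, and dyadic levels would activate it far too strongly.

Then plot calcium, active CaMKII and phospho-Thr17 against time. If calcium reaches full amplitude sooner than in real cells, fix that first. If the kinase saturates at 0.5 Hz, revisit its calmodulin affinity. If Thr17 simply plateaus too early, slow its phosphorylation and dephosphorylation together, say tenfold, which delays the rise while roughly preserving the plateau. Your bounds may be forbidding exactly that move. If the data show a true lag, add one slow step, trying accumulation of autophosphorylated CaMKII first.

If the module gets fully loaded calmodulin from an equilibrium equation, it may also overstate early activation, since brief, small transients rarely fill both lobes together. How much that matters in paced myocytes is uncertain, so test a version with on and off rates for each lobe, letting partly loaded calmodulin bind kinase.

For the refit, use lsqnonlin on three or four log-transformed parameters, including the kinase to phosphatase ratio and their overall speed, and fix the rest, since twelve conditions will hardly constrain eight. Tighten the ODE tolerances and profile the two troublesome parameters. If several versions fit equally well, samples at 15 and 60 s, plus a decay after pacing stops, should help separate them.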